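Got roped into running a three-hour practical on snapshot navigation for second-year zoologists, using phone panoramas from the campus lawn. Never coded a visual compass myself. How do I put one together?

A visual compass just slides one panorama sideways against another and picks the shift where they differ least. I'd use Python with NumPy, Pillow and Matplotlib in Google Colab, so nobody has to install anything.

- Take a full 360° reference panorama, then others 0.5, 1, 2, 4 and 8 m away. Keep the height constant and start facing the same compass bearing.
- Convert to greyscale, crop to the same band around the horizon and resize to 180 columns, giving 2° per column.
- Convert to floating point, because subtracting 8-bit values wraps around, then subtract each image's mean and divide by its standard deviation.
- Compute `d = [np.sqrt(np.mean((np.roll(test, s, axis=1) - ref)**2)) for s in range(180)]`.
- Plot `d`. The aligning rotation in degrees is `2 * np.argmin(d)`.

Test it on a copy of the reference rolled by minus 20 columns, which should return 40° with zero difference.

Allow 20 minutes for introduction, 40 outside, 90 for analysis and 30 for discussion. Give students a working notebook and ask how far away the compass still works near trees and on open lawn.

Many phone panorama modes stop short of 360°, which breaks the wraparound, so try a photosphere app beforehand. Keep your trial images as the rainy day dataset.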